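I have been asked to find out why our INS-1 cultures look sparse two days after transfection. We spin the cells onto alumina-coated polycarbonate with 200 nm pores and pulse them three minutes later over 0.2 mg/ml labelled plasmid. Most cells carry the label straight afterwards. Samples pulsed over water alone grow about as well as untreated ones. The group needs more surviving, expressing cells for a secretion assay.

A three-minute wait makes me think about attachment. On bare, PVP-coated or even fibronectin-coated polycarbonate, freshly spun INS-1 cells take up little plasmid, probably because they seal poorly over the pores. But our membranes already have alumina on them, and the label is getting in. I have no reason to change the surface.

This looks like an ordinary dose problem. The water controls tolerate the pulses, so the plasmid is my first suspect. I will try 0.2, 0.1 and 0.05 mg/ml with the same membranes and settings, keeping both controls. I will measure the label immediately, reseed equal numbers, and record expression and absolute counts at 48 hours. A viability stain alone would overlook whatever has floated off.

Less DNA may leave more cells untransfected, since randomly scattered pores dose them unevenly. I will therefore choose the concentration that gives the most live, expressing cells per cell reseeded, over three independent runs. Plasmid toxicity is only my working explanation until the counts recover at lower doses.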